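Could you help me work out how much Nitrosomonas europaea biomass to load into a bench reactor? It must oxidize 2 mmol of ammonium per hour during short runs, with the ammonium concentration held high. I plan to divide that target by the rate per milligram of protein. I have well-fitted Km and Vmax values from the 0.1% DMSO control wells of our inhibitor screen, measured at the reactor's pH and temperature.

Remeasure the kinetics without DMSO before sizing the inoculum. That dose can reduce apparent Km and Vmax together by around 10% to a third, with no growth penalty. Nitrosospira multiformis seems more susceptible than your species, but findings vary between labs, so you need your own comparison.

At high ammonium, the required biomass depends almost entirely on Vmax. If Vmax is a third too low, you will load 50% more cells than needed.

Wash four independent cultures and assay each with and without 0.1% DMSO, in parallel, up to saturating ammonium at reactor pH and temperature. Fit the curves individually. From each solvent-free fit, calculate:

Protein required = target rate × (Km + S)/(Vmax × S).

Express Km and the reactor concentration S as total ammonium, and report the mean requirement with its confidence interval.

To judge the old values, log the paired DMSO-to-solvent-free ratios for each parameter and exponentiate mean ± t × SD/√n. Keep them only if both 95% intervals fit within your design tolerance. Simply multiplying by 1.5 could overcorrect.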